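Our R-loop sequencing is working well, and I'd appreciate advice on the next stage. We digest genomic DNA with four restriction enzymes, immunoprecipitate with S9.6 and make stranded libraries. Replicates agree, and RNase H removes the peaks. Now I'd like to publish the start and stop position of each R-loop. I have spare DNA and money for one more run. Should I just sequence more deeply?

Spend that run on new libraries, because extra depth would mainly locate your restriction sites more precisely. Give the spare DNA an overnight, 37 °C digestion with mung bean nuclease at 5 U per 100 µl. It strips away the unpaired strand and cuts at the hybrid's borders, leaving the hybrid mostly whole. Resist swapping in S1, which tends to move those borders and reproduce strand-specific peaks less faithfully. After phenol-chloroform cleanup, shear to around 250 bp and continue with your pull-down and stranded libraries. Take positions from read-start pileups, and describe them as averages across cells.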